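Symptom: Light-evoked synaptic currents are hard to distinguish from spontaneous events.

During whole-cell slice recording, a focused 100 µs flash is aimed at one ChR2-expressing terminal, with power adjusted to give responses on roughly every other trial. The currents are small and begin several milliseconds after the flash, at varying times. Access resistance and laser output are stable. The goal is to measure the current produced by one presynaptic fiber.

Likely cause: Marginal illumination may release only about one vesicle, with a long, variable delay. Expect such successes to miss more than half of the unitary amplitude.

Remedy: Build a recruitment curve for this terminal, using 80–100 flashes per energy. Measure successes at the first level where their size stops growing, failures stop falling and onset is sharp. Keep the spot small to exclude neighbors, instead of dimming it, and make sure a one-diameter displacement eliminates the response.

Limit: Experience varies among laboratories, so confirm that stronger flashes actually enlarge and synchronize your events.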